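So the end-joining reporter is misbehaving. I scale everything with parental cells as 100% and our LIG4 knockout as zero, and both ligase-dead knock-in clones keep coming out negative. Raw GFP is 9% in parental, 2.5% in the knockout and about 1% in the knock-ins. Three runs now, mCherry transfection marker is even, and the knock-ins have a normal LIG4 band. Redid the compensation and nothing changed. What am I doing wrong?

Probably nothing. Your scale assumes the knockout is the floor, but dead LIG4 can plausibly suppress joining more than its absence does. On your numbers, 1% GFP scales to about minus 23%.

1. Most likely, the inactive protein occupies breaks with Ku and XRCC4, obstructing the alternative end joining that supplies the knockout's 2.5%. Two agreeing clones with normal protein levels fit this well.
2. The knockout could read high because of clonal adaptation or residual LIG4 activity. Check its alleles and test an independent clone.
3. Knock-in cells could die or arrest more after cutting, which even mCherry would not exclude. Compare viable counts and cell cycle profiles with and without cutting.

Replot GFP among mCherry-positive cells, subtract each line's uncut or no-nuclease background, and normalise to parental alone. Before subtraction, the knockout is 28% and the knock-ins are 11%.

Next run, include a polymerase theta inhibitor, such as ART558 at around 5 micromolar, and sequence the junctions. If the knockout uses microhomology and falls towards the knock-ins, that supports blocked backup repair. No response is less informative, since some backup joining is theta independent.

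The decisive test is expressing wild-type or ligase-dead LIG4 in the knockout alongside empty vector. Wild type should rescue, while the dead version should push GFP towards 1%.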